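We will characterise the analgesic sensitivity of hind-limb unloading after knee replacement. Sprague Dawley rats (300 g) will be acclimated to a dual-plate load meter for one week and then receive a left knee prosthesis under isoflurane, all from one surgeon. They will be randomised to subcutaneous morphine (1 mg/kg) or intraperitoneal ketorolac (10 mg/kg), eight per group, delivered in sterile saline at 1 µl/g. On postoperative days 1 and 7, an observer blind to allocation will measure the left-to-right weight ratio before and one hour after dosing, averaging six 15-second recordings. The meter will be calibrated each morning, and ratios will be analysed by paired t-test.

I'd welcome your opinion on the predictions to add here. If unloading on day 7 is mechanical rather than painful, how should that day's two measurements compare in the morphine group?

I'm picturing the rat on day 7, stepping into a familiar chamber and settling with less weight on its left leg. If that is because the prosthesis has altered limb length, alignment or range of movement, it stands that way whether or not anything hurts. It then receives 0.3 ml under the skin and waits. Any brief stress from the injection fades, morphine's effect peaks at roughly 30 to 60 minutes, and the rat returns to the plates with the drug still active and the joint's geometry unchanged.

Could it be drowsy enough to slump evenly across the plates and appear improved? That would take appreciable loss of postural control, which I wouldn't expect at 1 mg/kg. Could it have become tolerant? Its only previous study dose was six days earlier, so meaningful tolerance is very unlikely.

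I also wonder whether this modest dose could leave real pain untouched. It is within the analgesic range for rats, though it may relieve strong pain only partly. That affects how I would read a null result, without altering what the mechanical hypothesis predicts. The design already helps here, because improvement on day 1, when pain should be greater, would show that this dose and timing can move the ratio.

So I would predict that, if day 7 unloading is mechanical, the left-to-right ratio will be below 1 before morphine and essentially the same an hour later, with a paired difference near zero. Painful unloading should instead shift towards 1. I would find the mechanical reading most convincing if morphine worked on day 1, ketorolac also did nothing on day 7, and the confidence interval for the day 7 change excluded a meaningful improvement.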